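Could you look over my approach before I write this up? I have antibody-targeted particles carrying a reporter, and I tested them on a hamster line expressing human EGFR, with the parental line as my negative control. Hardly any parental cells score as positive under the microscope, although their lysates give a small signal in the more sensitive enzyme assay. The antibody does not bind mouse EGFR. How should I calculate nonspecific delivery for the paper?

A parental reading can include delivery through the host's own receptor. Failure to bind mouse EGFR does not rule out binding to hamster EGFR, and counting positive cells can hide a weak contribution. A residual near one percent barely affects your corrected engineered signal, yet could be most of what you label nonspecific. Evidence for the hamster route is limited, so test your own combination.

1. Treat each line with vehicle, particles, and particles plus excess free antibody competing for the same epitope.
2. Start the competitor an hour ahead, keep it present, and increase it until inhibition stops growing.
3. Normalize, remove each line's vehicle blank, and subtract the blocked value from the unblocked value to obtain receptor-dependent delivery.
4. Report the blocked engineered value as your background. It should approach the value for irrelevant-antibody particles, and an isotype competitor should do nothing.
5. Look for a repeatable drop in the blocked parental cells, and stain that line with your targeting antibody.

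If both tests are positive, write "probably mediated by hamster EGFR." A firmer claim needs knockdown or knockout.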